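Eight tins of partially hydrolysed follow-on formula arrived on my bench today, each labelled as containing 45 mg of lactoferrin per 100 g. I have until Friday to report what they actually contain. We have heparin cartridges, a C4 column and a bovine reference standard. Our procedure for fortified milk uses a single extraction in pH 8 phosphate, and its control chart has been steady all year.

Normally I would follow the milk procedure and trust the curve, but that would count any protein left in the pellet or missed by the cartridge as absent from the tin. Plain phosphate may well be fine. For this kind of formula, though, recovery can be nearly complete or around half depending on the lab, and the explanation is untested.

So I will spike the powder at 25, 50 and 100 mg/100 g, extract twice in warm phosphate and pool. I will calculate recovery as 100 × (spiked − unspiked) / added.

Anything under 90% sends me to fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, brought to pH 6.0 at the end. Urea loosens matrix interactions without preventing capture, salt curbs nonspecific binding, EDTA ties up calcium, and Tween probably reduces hydrophobic sticking. I want all four for their combined effect, and keeping our usual pH 8 would cost recovery. Below 100 mg/100 g, a third extraction may help.

That fallback has just one lab behind it, so I will spike again before reporting heparin-binding lactoferrin.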